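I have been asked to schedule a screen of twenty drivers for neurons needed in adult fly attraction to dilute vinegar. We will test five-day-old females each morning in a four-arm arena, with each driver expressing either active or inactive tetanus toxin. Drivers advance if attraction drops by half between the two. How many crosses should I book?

Forty, on the face of it. But my only measure of normal would come from animals that have themselves been given something. If that something also lowers the response, it uses up part of the drop I am looking for. I remember that spent nitric oxide donor, an obvious blank for brain sections, can nearly abolish receptor responses, probably through its breakdown products.

My spent donor would be the inactive protein. If it dulls attraction, I could reject useful drivers and misreport how well healthy flies respond.

In larvae, inactive toxin can give attraction between that of non-expressing and silenced animals, for reasons still unproven. For adults and vinegar that is only a suspicion, so the schedule must test it. I will book each driver with both toxins and alone, making sixty crosses, plus matched UAS-TNT flies with the empty landing site in every session. Those will define normal attraction. I will estimate each driver's inactive-toxin shortfall with a confidence interval, and meanwhile treat that score as a possible underestimate.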